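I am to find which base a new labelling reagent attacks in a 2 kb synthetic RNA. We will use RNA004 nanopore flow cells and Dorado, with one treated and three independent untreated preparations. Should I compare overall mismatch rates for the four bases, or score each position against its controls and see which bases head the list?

The first option assumes that errors stay on the unit that causes them, although the instrument reads several units together. With that sort of blending, a change may show up wherever the call was already closest to failing.

With R9.4.1 and Guppy, U is the weakest call, and it takes most of the extra mismatches from biotinylated C, probably through such spillover. My pore and caller differ, so I can only suspect a similar bias. Still, I could end up assigning the reagent to a base it never touches.

I'll go by position, since totals may just name the most error-prone base. I'll subtract each site's control rate, set the noise threshold from the untreated replicates, and look for a base enriched in the top 5% over both the bottom 5% and the whole RNA. First I'll run a standard with known modified cytidines, which should return C if the ranking works on this platform.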